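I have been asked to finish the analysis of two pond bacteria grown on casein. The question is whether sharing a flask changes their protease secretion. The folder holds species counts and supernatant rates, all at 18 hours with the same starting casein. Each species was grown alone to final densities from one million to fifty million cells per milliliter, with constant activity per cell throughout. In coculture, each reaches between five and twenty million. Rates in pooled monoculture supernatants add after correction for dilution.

Can I multiply activity per cell by coculture abundance? That goes wrong when accumulated enzyme levels off with density, because a per-cell value taken at one density then misrepresents another. Here, each species keeps the same activity per cell across a fiftyfold range, and its coculture counts lie inside that range. Harvest time and substrate match as well. Ordinary scaling is right, and I need no further cultures.

I will estimate each species' rate per cell, a₁ and a₂, from its monocultures and calculate the expected activity as P = a₁n₁ + a₂n₂, using the coculture densities n₁ and n₂. The pooled supernatants already justify adding the two contributions.

Next I will subtract P from the observed rate for each replicate flask, carrying through the uncertainty in the counts and per-cell rates. If the difference is indistinguishable from zero, cell numbers are enough to explain the activity at our precision. If there is a clear excess or deficit, I will report an apparent change in secretion. Calling it regulation would remain an inference.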